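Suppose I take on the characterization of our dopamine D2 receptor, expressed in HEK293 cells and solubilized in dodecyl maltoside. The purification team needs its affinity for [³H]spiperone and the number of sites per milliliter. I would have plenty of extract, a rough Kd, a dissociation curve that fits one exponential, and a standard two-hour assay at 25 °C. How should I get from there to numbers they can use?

Most people would first check that two hours covers five dissociation half-lives, and perhaps watch binding until it flattens. But the half-life rule assumes one-step binding, and the top of a peak also looks flat. With a detergent-solubilized receptor, binding can overshoot and take hours to settle lower, while still giving single-exponential dissociation. Whether D2 does so is an open question, which is my reason to look.

1. I'll prepare replicate tubes from one batch of extract, using the buffer, detergent concentration, and temperature intended for the final assay.
2. I'll add spiperone at about its Kd, keeping receptor low enough to avoid depleting it. Matching tubes will get excess unlabeled antagonist to define nonspecific binding.
3. I'll separate bound from free ligand at 20 minutes and at 1, 3, 9, 15, and 21 hours, completing the series even if two early readings agree.
4. I'll subtract each blank from its total and plot specific binding against time.
5. I'll let the shape decide. A rise to a lasting level means I can use the earliest stable time. A peak followed by a steady lower level means I should use that later stretch, since continuing inactivation of all the receptor would not level off above zero. A curve still rising needs longer. A curve that goes on falling suggests inactivation, and I'll repeat it cooler.
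6. I'll run the full saturation curve at the chosen time, fit Kd and capacity, and record the time and temperature beside both. A Hill coefficient near 1 won't replace the earlier steps, because a system that overshoots can give that too.

If overnight sampling were impossible, I would keep the two-hour assay and call both numbers apparent values at two hours. With extract to spare, I'll book the counter and run the 21-hour series first.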